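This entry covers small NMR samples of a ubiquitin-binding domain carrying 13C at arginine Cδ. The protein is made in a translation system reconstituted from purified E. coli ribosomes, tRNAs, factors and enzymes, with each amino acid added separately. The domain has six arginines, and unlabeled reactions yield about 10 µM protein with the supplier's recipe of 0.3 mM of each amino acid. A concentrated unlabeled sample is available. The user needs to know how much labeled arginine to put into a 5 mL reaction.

Substitute labeled arginine at the normal recipe concentration. Extra is needed when feeding living E. coli that can synthesize arginine. In those cultures, incorporation is sigmoidal, remaining low up to about 40 mg/L and exceeding 85% at 80–120 mg/L, so a budget based on cell and protein mass falls short. Even that response differs among labs and should be checked wherever it is relied on. This reaction is assembled from purified components and has no arginine synthesis pathway, so the ordinary calculation applies.

1. Calculate the demand. Six arginines in 10 µM protein consume 60 µM arginine. The recipe's 0.3 mM provides a fivefold supply, and there is no cell growth to support.
2. Calculate the amount. A 5 mL reaction at 0.3 mM needs 1.5 µmol, or about 0.26 mg of free arginine. Allow 1.2 times that mass for the hydrochloride. Pipette it from a stock solution, because so little is hard to weigh accurately.
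3. Use an amino acid mixture that omits arginine. A complete mixture would dilute the label directly.
4. Incubate and purify as for the unlabeled reactions, since the substitution requires no change in timing.
5. Record 1H–13C HSQC spectra of the product and the unlabeled sample to catch any mixing error. Find s, the mean labeled-to-reference height ratio of the natural-abundance methyl peaks, which corrects for concentration and scan count.
6. Find the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, skipping reference peaks near the noise. Average 0.011 × R/s across residues, where 0.011 is the natural abundance of 13C. The estimate is approximate, but it should lie near the enrichment of the stock. If it is far lower, check the reagents for unlabeled arginine.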